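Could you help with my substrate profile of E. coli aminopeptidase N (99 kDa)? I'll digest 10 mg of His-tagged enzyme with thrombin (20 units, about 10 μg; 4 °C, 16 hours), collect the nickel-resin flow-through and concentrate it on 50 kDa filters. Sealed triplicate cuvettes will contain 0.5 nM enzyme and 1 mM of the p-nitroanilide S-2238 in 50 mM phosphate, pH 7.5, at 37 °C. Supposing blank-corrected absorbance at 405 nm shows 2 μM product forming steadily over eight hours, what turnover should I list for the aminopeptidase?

The apparent turnover is 2 μM divided by 0.5 nM and 28,800 seconds, or 0.14 per second, but assigning it depends on which enzyme releases the dye. S-2238 is D-Phe-Pip-Arg-p-nitroanilide, a substrate designed for thrombin. Aminopeptidase N removes residues sequentially from the N-terminus, so it would have to get past D-phenylalanine and pipecolic acid, both very unfavourable. Thrombin needs only one cut.

Carryover looks small at 0.1% by mass. However, thrombin accompanies the cleaved enzyme through the nickel resin, and a 50 kDa filter can retain much of a 37 kDa protein. Complete carryover would put about 1.4 pM thrombin in the cuvette. With saturating substrate and a turnover of roughly 100 per second, that would yield about 4 μM product in eight hours. Retaining half would therefore explain the entire signal, and an enzyme-free blank would not correct for it.

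No aminopeptidase turnover should be listed from these data, because the signal most likely comes from thrombin. The assay should be repeated with hirudin, which should abolish the activity, and separately with bestatin, which should spare it. After thrombin removal on benzamidine resin, with alanine p-nitroanilide confirming active aminopeptidase, the expected entry for S-2238 is "no detectable hydrolysis".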